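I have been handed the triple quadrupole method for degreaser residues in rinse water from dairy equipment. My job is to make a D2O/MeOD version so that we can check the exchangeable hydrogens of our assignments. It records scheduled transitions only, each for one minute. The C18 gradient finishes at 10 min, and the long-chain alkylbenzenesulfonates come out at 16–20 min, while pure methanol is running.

Ordinarily I would adjust the masses and keep the schedule, but that could leave me recording empty baseline. Long-tailed surfactants from the methanol hold can elute up to about 10 min earlier in deuterated eluents, as sharper peaks near the gradient's end. I will have no full scans to rescue them from. I will therefore monitor all late transitions from 8 to 22 min, looking first at 10–13 min and allowing for peaks that stay put. Evidence across columns is lacking, so I will run standards in both eluents before tightening the schedule.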